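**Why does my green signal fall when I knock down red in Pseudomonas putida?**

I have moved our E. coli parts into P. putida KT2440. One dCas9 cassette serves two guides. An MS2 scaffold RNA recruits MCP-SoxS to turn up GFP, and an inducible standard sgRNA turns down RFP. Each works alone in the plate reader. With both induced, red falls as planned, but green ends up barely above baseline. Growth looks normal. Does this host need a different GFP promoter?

Readings like these can arise when two guides draw on one dCas9 pool. A plain sgRNA appears to capture the protein better than an MS2 scaffold RNA does, so inducing it strips away activation, even if it has nothing to target. A new GFP promoter would leave that shortage in place.

Rebuild your RFP guide on exactly the scaffold your GFP guide uses, for example b2 with one 3′ MS2 hairpin. Aim it downstream of the RFP promoter, where the complex still represses despite carrying SoxS. Leave the activating site alone. Provide enough MCP-SoxS for two guides, and express both moderately, because matched guides can still saturate dCas9.

This advice comes from E. coli, where labs report mixed results, and the affinity gap is inferred, so test it in your host. Read both colours with no guide, each singly and the pair. Then repeat with a repressing spacer that matches nothing. Green should ignore that guide. If it still falls, lower the guide's expression and confirm that the real version silences RFP adequately.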